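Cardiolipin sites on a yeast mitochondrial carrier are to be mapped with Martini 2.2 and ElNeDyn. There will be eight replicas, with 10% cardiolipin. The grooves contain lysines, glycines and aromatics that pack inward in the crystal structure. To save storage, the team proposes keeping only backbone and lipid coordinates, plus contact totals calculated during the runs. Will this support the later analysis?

Model answer: The team would record what the model holds still and discard what it lets move. Faults arising in the moving parts then affect the result while leaving no evidence of their origin.

Those parts are the side chains. In monoamine transporters, one can flip into the membrane and considerably change cholesterol binding beneath an unremarkable backbone. That is only a possibility for this carrier, but a blocked groove would be recorded as a weak one, with no way to tell afterwards.

The team should save all protein beads, and trust no occupancy until groove side chains have been compared with the atomistic structure. A pilot of a few microseconds should come first, tracking each bulky residue's distance from the core. Any that stays outward, against consistent experimental and atomistic evidence, should be reset inward and held by an internal restraint throughout all eight production runs.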